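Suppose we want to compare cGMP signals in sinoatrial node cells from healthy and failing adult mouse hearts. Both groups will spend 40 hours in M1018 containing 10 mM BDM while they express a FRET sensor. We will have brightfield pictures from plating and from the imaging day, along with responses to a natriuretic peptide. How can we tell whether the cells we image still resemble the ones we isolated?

Replace BDM with 20 µM (S)-nitro-blebbistatin, which preserves shape in cells from healthy and failing hearts. In BDM, cells shorten and round up by 40 hours, leaving a few fresh-looking ones. A field therefore holds E elongated and R rounded cells, and choosing attractive cells hides R. It follows that you need 100 × E / (E + R) from random, wide fields, alongside midline lengths. Labs' results differ, so score both drugs at 0 and 40 hours if you can. Otherwise, culture both groups in the nitro compound and wash it out before imaging.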